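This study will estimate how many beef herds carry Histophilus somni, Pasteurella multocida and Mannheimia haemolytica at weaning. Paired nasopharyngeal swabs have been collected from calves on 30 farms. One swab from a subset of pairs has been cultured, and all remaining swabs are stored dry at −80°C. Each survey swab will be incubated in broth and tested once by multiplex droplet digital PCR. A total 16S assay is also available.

The incubation time will be fixed before survey testing. Swabs with culture-positive or culture-negative partners will be stirred vigorously and individually at 35°C in 14 mL of brain heart infusion with 1% glucose, under air-permeable seals. We will pellet 1 mL at baseline and every second hour from 8 to at least 16.

Copies per nanogram of DNA will be plotted for each species, stratified by culture result. The selected time will be that at which the three targets are jointly highest in their positive strata. Pooled medians will not be used, since they can conceal an uncommon target. Neither will the 16S plateau, expected near 10 hours: M. haemolytica levels off earlier, but the other two may rise until about 14. These expectations are tentative, and our curves will override them.

H. somni will be retained despite its usual CO₂ and supplement requirements, because it can increase in aerated swab cultures.

Species cutoffs will be validated on separate samples. Herd results will describe detection only, as even absolute droplet counts cannot recover abundance before incubation.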